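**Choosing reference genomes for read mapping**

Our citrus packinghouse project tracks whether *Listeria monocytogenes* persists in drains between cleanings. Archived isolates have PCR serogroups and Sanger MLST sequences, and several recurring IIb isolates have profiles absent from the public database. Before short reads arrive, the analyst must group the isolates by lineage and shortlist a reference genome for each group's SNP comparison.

1. Establish the lineage of novel types from sequence before choosing references. Lineage III can be common in packinghouses and can carry the IIb marker ORF2819, so assuming lineage I risks a distant reference and unreliable SNP calls.
2. Use an established clonal complex's lineage when six alleles match a member, because close relatives normally share lineage.
3. Otherwise, build a neighbor-joining tree from the seven concatenated, aligned loci, including representatives of all four lineages.
4. Choose references by clear clustering, whatever the serogroup, since clustering reflects ancestry. Hold ambiguous isolates until their genomes arrive.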